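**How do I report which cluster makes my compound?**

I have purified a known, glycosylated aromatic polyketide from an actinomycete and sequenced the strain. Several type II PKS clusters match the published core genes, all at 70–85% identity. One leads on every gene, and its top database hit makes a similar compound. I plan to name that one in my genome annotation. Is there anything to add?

**Best answer:** Find the tailoring genes before naming it. Core genes are conserved across different products, so scores like yours only give a shortlist. The real producer can trail on all of them and have database hits to quite different compounds.

1. List the enzymes needed for your compound's distinctive features, especially its sugar.
2. Run tblastn against the entire genome with characterized examples. Favor complete sets at one location over scattered weak hits.
3. If a set shares a cluster with a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), propose that this cluster makes the whole compound, whatever its rank. Do not retain your top scorer as the backbone supplier unless a missing function or an experiment requires it.
4. If the candidates share those tailoring genes and nothing else separates them, report the origin as unresolved.

Experience differs between labs, so verify this in your strain. Compare expression of all candidates in producing and nonproducing cultures, then knock out and complement the ketosynthase that tracks production.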